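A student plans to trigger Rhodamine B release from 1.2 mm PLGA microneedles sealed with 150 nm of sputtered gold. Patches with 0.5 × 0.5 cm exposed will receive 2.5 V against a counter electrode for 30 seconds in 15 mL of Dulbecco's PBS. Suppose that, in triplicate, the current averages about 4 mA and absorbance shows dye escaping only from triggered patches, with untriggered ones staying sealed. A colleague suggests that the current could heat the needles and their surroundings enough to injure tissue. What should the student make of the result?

I'll start with how much heat is available. At 2.5 V and 4 mA, the power is 10 mW, which over 30 seconds gives 0.3 J. Even if all of that became heat, 15 mL of buffer would warm by only about 0.005 °C.

The bath is a generous heat sink, though, so I need a local estimate for tissue. In 30 seconds, heat diffuses roughly 2 mm through watery material. Under a 0.25 cm² patch, that takes in about 0.05 mL, with a heat capacity near 0.2 J per degree. Putting all the energy there gives a rise of roughly 1.5 °C, ignoring sideways spread, blood flow and energy spent elsewhere in the circuit. Injury in half a minute would require temperatures around 50 °C or more, so I am short by about tenfold. Current could concentrate at the tips, but such small regions shed heat very quickly, and I doubt they could close that gap.

I also wonder whether enough charge passes for gold corrosion to explain the release. A 150 nm film over 0.25 cm² contains roughly 70 µg of gold, somewhat more with the needle surfaces included. Dissolving that as chloride complexes, at up to three electrons per atom, takes about 0.1 C. The measured current supplies 0.12 C. Some may go into side reactions, but the film only needs to be breached, so the numbers fit well. The untriggered patches show that soaking alone does not open it.

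I would take the result as good evidence of electrically triggered release through corrosion of the gold seal. Heating should be negligible in the bath and at most a degree or two in tissue at the same current and duration. The experiment does not establish overall tissue safety, but thermal injury is no reason to change the protocol.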